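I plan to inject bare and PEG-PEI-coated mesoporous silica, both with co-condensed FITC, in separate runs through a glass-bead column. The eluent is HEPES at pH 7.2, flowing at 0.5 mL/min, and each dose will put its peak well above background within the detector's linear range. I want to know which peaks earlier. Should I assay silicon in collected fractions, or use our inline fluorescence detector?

Your coating can act on the label as well as on transport, which is how indirect readouts often mislead. Yeast treated with DTT, for instance, can seem to recycle less membrane than they do, probably because it inhibits the tag cleavage that reveals recycling. With your particles, PEG-PEI can lower brightness by about 5 to 20 times, even though positive charge suggests an increase. A smaller peak could thus be mistaken for poorer recovery.

But that matters only when the conclusion rests on signal size, and yours rests on timing. Dividing a whole trace by twenty leaves its maximum at the same moment, and both your peaks will be clearly detectable. Collecting fractions would only coarsen the time resolution. Use the inline detector as usual, and compare the times from injection to peak.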